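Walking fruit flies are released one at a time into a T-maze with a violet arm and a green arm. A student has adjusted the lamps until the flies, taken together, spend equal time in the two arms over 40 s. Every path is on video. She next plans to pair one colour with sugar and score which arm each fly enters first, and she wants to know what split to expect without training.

Start from how time accumulates. A fly must enter an arm and then stay there. Let p be the fraction entering and d their mean stay within the trial. Ignoring switching, mean time in an arm is p × d, so equal time means

pA × dA = pB × dB.

Among flies that choose, pB = 1 − pA, which gives

pA = dB/(dA + dB).

Equal time therefore implies an even first choice only when stays are equal. If A holds flies twice as long, the student will have dimmed it until only a third enter it first. Because the end of the trial cuts stays short, her match also belongs only to that 40 s window.

It follows that she should calibrate on first entry itself. She should test several intensity ratios, fit the fraction entering violet first against log ratio, and take the ratio giving 0.5. Fresh flies should then give a confidence interval inside a preset margin.

This model is a rough, unproven guide, so she should also plot each arm's occupancy every second. Curves that separate and then cross show entering and staying pulling in opposite directions.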